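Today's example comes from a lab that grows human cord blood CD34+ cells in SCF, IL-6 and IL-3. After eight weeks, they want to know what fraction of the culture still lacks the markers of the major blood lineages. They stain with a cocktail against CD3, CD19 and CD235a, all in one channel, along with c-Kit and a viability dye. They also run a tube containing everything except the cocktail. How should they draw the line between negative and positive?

Before you draw anything, ask what has been growing in that flask. Weeks in these cytokines favor mast cells, and mast cells bind antibodies nonspecifically, apparently through their granules. Fc block may not stop them. They appear as a broad, dim population in the cocktail channel.

The tube without the cocktail, the fluorescence-minus-one or FMO control, shows you autofluorescence and spillover. It cannot show you the sticking of antibodies you never added. Gate on it, and you will call mast cells lymphoid or erythroid. If half your cells are mast cells and half of those cross the line, you lose 25 percentage points of your negative fraction.

So here is what you do. First, give FcεRIα its own channel, and add myeloid markers such as CD11b. Second, for every condition and culture age, prepare a full stain, an FMO and an isotype tube. That last tube is the one that matters most. It holds the complete panel, with each lineage antibody replaced by a control of the same isotype, fluorochrome and concentration.

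Third, incubate all three with heparin and Fc block before staining, and keep an extra isotype tube without heparin. Choose beforehand the lowest dose that brings the isotype signal near the FMO without dimming true positives in fresh blood.

Fourth, put your boundary above the dim population in the heparin-treated isotype tube, say at its 99.5th percentile. If you have no heparin, gate on isotypes anyway.

Fifth, estimate the artifact as the percentage of isotype-stained cells above the FMO boundary minus the FMO's own percentage. Those events should be mainly mast cells and should decline with heparin. Otherwise, look at dead cells, antibody excess and compensation.

Finally, confirm that fresh positives clear your boundary, check other dim channels with their own isotypes, and report FcεRIα-positive and FcεRIα-negative lineage-negative cells separately.

The evidence is qualitative and comes from mouse cultures, and these settings are only suggestions. Human mast cells can also be low in FcεRIα, so look at c-Kit too, and let your own control tubes decide.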